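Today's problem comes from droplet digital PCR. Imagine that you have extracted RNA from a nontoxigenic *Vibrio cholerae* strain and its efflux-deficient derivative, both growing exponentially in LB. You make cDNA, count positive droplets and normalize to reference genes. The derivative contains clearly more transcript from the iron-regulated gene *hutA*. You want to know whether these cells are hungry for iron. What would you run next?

Most people would add iron and watch the count fall, but it falls under two different explanations. Iron restores Fur repression, and it also quiets Cpx, the envelope stress response that induces *hutA* when efflux fails. Stopping siderophore synthesis quiets Cpx as well. However precisely you count transcripts, you cannot see which regulator was responsible.

So run droplets for *irgA*, *tonB1* and *vibF* too, and repeat everything with *cpxR* deleted from both strains. Expect three flat genes and a *hutA* excess that vanishes without CpxR. Real hunger would lift the group regardless.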